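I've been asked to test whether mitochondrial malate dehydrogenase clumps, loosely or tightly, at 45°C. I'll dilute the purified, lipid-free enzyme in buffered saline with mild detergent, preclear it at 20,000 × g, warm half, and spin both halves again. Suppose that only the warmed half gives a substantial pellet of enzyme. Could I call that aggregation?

I'd be putting one label on everything that comes down. That exaggerates when something unwanted joins the total, as muscle does when calipers span a mouse cheek tumor. COX2 from gently extracted LONP1-depleted cells can mislead in this way: much of it pellets unless sonicated first, probably held in residual membranes or weak assemblies.

What else could bring my enzyme down? There are no membranes in the tube, and preclearing removes whatever sediments to begin with. Weak clumps belong in the answer I've been asked for. With no unwanted contributor left, I'll run the ordinary spin, calculate pellet/(pellet + supernatant), and report the increase as heat-induced aggregation.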